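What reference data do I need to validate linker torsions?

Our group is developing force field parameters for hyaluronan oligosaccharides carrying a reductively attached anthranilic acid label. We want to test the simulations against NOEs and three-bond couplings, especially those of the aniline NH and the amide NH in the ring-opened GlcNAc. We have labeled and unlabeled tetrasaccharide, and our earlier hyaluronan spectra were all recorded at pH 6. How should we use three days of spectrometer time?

Best answer: Titrate the labeled sample all the way to about pH 10 before starting any long experiment, with 9.4 as your leading candidate. Otherwise you risk testing torsions against data that barely constrain them.

Your usual pH 6 is probably too acidic, and so is the 7.5 to 8 suggested by generic exchange rates. The likely reason is that the aniline keeps exchanging by protonation in mild base, while the sugar amide remains usable above 9.

Use 95% H2O/5% D2O at your NOESY temperature. Take 1D spectra upward from pH 6, with small increments past 8.5, and track each linker NH separately. Acquire restraints where the weaker one is clearest. Trust your titration over 9.4, which has only one compound behind it and may move with buffer and temperature.

Next, assign proton and carbon shifts there and at pH 6. Close agreement supports using the restraints for neutral simulations, whereas large differences mean you might be tuning parameters to an alkaline form. Compare the data with ensemble averages, since the opened ring is flexible. Keep your unlabeled sugar out of base, where it can epimerize or degrade.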